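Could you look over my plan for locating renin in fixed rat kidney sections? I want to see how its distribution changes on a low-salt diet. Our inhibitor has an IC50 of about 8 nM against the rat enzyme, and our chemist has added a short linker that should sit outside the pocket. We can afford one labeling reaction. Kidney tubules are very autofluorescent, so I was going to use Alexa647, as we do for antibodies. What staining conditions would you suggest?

Before settling conditions, I would switch to Alexa488. An antibody dwarfs its label, but your inhibitor is about the size of the dye, which can affect binding even from outside the pocket. A cyanine such as Alexa647 can cost two orders of magnitude in potency relative to a sulfonated rhodamine. You could end up staining live overexpressing cells and seeing nothing in fixed kidney. Deal with tubular background once you have binding.

My preference comes from limited BACE1 evidence, and rhodamines can fail too. Run your conjugate and parent on the same renin assay plate, with probe-only wells, and confirm binding by an independent method. Estimate the fraction occupied as c/(c + Kd) for free probe concentration c, remembering that IC50 is just a rough guide to Kd.

Next, try 100 to 300 nM for 15 minutes at room temperature on fixed, permeabilized renin-expressing cells, alongside unfixed permeabilized ones. If fixation abolishes staining, label before fixing. Finally, titrate on your kidney sections. Trust only signal that disappears with about 2 µM unlabeled inhibitor added beforehand and is absent from a knockout control.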